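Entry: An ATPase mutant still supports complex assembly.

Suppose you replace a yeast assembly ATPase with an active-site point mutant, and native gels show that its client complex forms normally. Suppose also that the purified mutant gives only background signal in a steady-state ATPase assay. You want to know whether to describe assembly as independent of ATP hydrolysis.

Your mutant may still split ATP once. Steady-state assays can miss products that stay bound, and "kinase-dead" human RIOK1 D324A likely splits ATP and keeps them.

Run a single-turnover time course with alpha-labelled ATP on wild type, mutant and a binding-deficient control, with and without the client complex. Denature samples to count all ADP, and measure free phosphate alongside. If the mutant's ADP exceeds the control's, treat it as able to split ATP. Report only that it supports assembly, and next try buffer, ATP and non-hydrolysable AMP-PNP on stalled complexes.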